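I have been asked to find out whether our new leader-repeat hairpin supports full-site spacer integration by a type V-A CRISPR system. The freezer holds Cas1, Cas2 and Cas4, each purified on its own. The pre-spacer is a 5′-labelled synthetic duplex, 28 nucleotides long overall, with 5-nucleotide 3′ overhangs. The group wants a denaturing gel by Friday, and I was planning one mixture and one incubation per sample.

Is there any reason to split the incubation? There would be if the pre-spacer had long 3′ overhangs. Cas4 would have to shorten them, and with separately purified type V-A proteins, Cas1 can shut off that nuclease. A single mixture can then give no detectable integration. In that case I would give the DNA about 5 µM Cas4 alone for 30 minutes at 18 °C before adding Cas1 and Cas2, or use a co-expressed, co-purified complex.

But this duplex is already the right size. Full-site integration works best at 27–29 nucleotides overall with overhangs of 4–6, and mine meets both conditions. Nothing needs trimming, so one incubation will do. Cas4 can stay in the freezer, since it could only chew away good ends, and overhangs below 3 nucleotides fail at full-site integration.

Here is what I will do.

1. I will make up 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.
2. I will combine about 10 nM pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin in one tube. The excess of Cas2 favours full-site integration.
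3. I will set up a matching tube without protein and another without target, so that I can tell which bands depend on both.
4. I will incubate everything for 30 minutes at 30 °C.
5. I will stop the reactions with EDTA and proteinase K.
6. I will run denaturing PAGE with size markers, having calculated the half-site and full-site product lengths expected for this hairpin.

If no product appears, I will check the annealing, the Cas1 and Cas2 preparations and the target design. Blocked trimming could not explain a blank lane with this substrate.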